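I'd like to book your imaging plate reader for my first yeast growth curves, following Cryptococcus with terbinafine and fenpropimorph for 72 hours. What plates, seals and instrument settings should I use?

Use sterile, clear, flat-bottomed, untreated 96-well plates with a lid, and book about 74 hours to allow for setup. I'd start as follows.

1. Fill the inner 60 wells with 200 µL at about 10⁵ cells/mL, and the outer wells with sterile water to limit evaporation. Use MOPS-buffered RPMI with 2% glucose for comparison with MICs, or YNB with glucose for stronger growth.
2. Tape the lid at a few points. If it fogs, use an optically clear, gas-permeable membrane such as Breathe-Easy. Avoid PCR films, which restrict oxygen.
3. Preheat to 30°C, or 35°C to match susceptibility testing, with the lid 1 to 2°C warmer if the reader allows.
4. Read OD600 every 20 minutes, with continuous double orbital shaking if available, because Cryptococcus settles. For imaging, use a separate, more dilute plate.
5. Run twofold dilutions in triplicate, initially 0.06 to 16 µg/mL for each drug, with one drug per three rows. Keep solvent constant at 1% or less, use the remaining column for vehicle controls, and put medium blanks in a few outer wells.

If possible, do a drug-free trial first to check growth, fogging and evaporation. Check the highest terbinafine concentration for precipitate, and disable sleep and automatic updates on the computer before the long run.

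Air is fine to start, but host-like 5% CO2 makes C. neoformans more sensitive to triazoles and might do so for these sterol inhibitors too. If either looks weak, compare buffered plates in air and CO2 at the same temperature, each with vehicle controls.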